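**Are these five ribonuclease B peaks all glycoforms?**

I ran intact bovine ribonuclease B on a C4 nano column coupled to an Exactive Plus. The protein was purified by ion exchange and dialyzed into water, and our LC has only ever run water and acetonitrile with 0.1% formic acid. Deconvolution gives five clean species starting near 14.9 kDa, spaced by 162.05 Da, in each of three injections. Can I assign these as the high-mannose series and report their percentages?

Yes, the ordinary analysis is appropriate.

Extra peaks can masquerade as glycoforms when trifluoroacetic acid (TFA) is present, because it clings to the protein in steps of 113.993 Da. On an Exactive, those adducts can survive even maximum in-source collision-induced dissociation, and the useful remedy is All Ion Fragmentation at its lowest energy. However, your LC has only seen formic acid, and your preparation introduces no TFA. Your spacing also matches a hexose, 162.053 Da. You have no reason to add collision energy or change solvents.

Here is how to finish.

1. Average the spectra across the whole elution window. Glycoforms can elute at slightly different times, so a narrow slice can distort their proportions.
2. Deconvolute all three injections with identical settings. Confirm that each species appears in several charge states in the raw data.
3. Calculate the expected masses from the protein, allowing for its four disulfide bonds if it is unreduced. Add two N-acetylhexosamine residues at 203.079 Da each and five to nine hexoses. These increments are monoisotopic, so compare them with monoisotopic results.
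4. Accept species that match within your usual mass tolerance and have clean, non-overlapping isotope patterns above one fixed intensity threshold in every injection.
5. Within each run, divide each accepted intensity by the sum of all accepted intensities and multiply by 100. Report the mean and standard deviation for each form.

Label the percentages as relative signal, since glycoforms need not ionize equally well. Also describe the compositions as proposed. The high-mannose series is well established for this protein, but intact mass alone cannot distinguish one hexose from another or reveal linkages. If you need that detail, analyze the released glycans.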